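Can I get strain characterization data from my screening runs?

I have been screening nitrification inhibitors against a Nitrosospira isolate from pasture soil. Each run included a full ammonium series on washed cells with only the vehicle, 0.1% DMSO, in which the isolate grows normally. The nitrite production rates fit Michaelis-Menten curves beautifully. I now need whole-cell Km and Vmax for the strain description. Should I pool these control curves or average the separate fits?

Best answer: Vehicle controls from ammonia-oxidizing bacteria may already be inhibited. At 0.1%, DMSO can lower both apparent Km and Vmax by roughly 10% to a third while leaving growth normal. Because they fall together, the curve still fits well, and neither pooling nor averaging removes the bias.

Measure new curves without solvent for the strain description. Until then, label your values as DMSO-specific and probably low.

Nitrosospira multiformis appears more sensitive than Nitrosomonas europaea, but results differ between labs, so test your isolate instead of borrowing a correction factor. Split each of about four independent washed cultures between plain medium and 0.1% DMSO. Run ammonium curves to saturation side by side at the same pH and temperature, and fit each separately.

For each parameter, take the natural log of each culture's DMSO-to-plain ratio. The 95% interval is exp(mean ± t × SD/√n), with t = 3.18 for four cultures. Reuse the screening curves only if both intervals fall within a tolerance chosen beforehand. A nonsignificant difference or an unchanged Vmax/Km is not enough.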